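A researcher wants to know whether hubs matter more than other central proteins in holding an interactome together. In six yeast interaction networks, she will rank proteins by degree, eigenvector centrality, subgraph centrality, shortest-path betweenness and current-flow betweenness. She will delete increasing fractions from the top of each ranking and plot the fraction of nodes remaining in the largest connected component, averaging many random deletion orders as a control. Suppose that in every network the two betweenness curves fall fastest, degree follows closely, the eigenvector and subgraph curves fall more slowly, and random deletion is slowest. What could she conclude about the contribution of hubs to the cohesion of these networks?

The size of the largest component records whether proteins remain connected, but ignores longer paths and lost alternative routes among those that do. That would matter for a claim about communication efficiency or redundancy. Her question, however, is what holds the network together, and fragmentation measures that directly. Every ranking is judged on the same measure at the same fraction deleted, so the comparison is fair.

She can conclude that hubs contribute much more to cohesion than randomly chosen proteins, and more than proteins ranked highly by eigenvector or subgraph centrality, which tend to cluster in dense regions with many alternative connections. However, hubs are no more important than high-betweenness proteins, whose removal breaks the networks apart slightly faster because they bridge different regions. The closeness of the degree and betweenness curves is unsurprising, since many hubs also have high betweenness.

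Across all six networks, then, hubs are important for structural cohesion but not uniquely so, and betweenness is somewhat better at identifying the proteins that keep an interactome connected.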